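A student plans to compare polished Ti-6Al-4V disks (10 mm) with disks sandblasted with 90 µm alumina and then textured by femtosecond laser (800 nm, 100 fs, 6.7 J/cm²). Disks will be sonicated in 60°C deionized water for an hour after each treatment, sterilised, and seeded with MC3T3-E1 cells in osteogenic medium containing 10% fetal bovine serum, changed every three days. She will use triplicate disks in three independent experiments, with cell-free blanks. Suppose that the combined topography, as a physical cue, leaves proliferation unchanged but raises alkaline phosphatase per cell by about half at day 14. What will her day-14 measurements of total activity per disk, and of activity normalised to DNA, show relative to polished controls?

Let's write total activity as cell number times activity per cell. With unchanged proliferation, that gives us 1 × 1.5, provided the disks neither harm the cells nor distort the assays.

Could laser debris or released aluminium and vanadium interfere? We would need sustained exposure, roughly micromolar for vanadium, to affect the cells or their phosphatase. Femtosecond ablation produces relatively little melt, although it does redeposit particles, and the hour of sonication should remove most loose material. The alloy quickly regrows its passive oxide, embedded alumina is nearly insoluble, and medium changes limit accumulation. Toxicity large enough to hide a 50% gain is unlikely.

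Next, these assays were developed for solutions and cells on smooth plastic, so they assume that the surface gives up its lysate. Our rough oxide could trap cells or bind DNA, which cell-free blanks would not reveal. To create a 1.5-fold ratio by itself, it would have to retain an extra third of the DNA while releasing the enzyme. After two weeks, though, the surface is coated with serum protein and matrix, and much of the dense cell layer sits above it. With thorough detergent lysis and freeze-thawing, we expect a much smaller bias, which a second extraction can check. Reading the lysate away from the disks also avoids their optical differences.

We should therefore see similar DNA per disk, with both total alkaline phosphatase activity and activity normalised to DNA about 1.5 times the polished values. That reflects the combined treatment, without separating blasting from laser texturing.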